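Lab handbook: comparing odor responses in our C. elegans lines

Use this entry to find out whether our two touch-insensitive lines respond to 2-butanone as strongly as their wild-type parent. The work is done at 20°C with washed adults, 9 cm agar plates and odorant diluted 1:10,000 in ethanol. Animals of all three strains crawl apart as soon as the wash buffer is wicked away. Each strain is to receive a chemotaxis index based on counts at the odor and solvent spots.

Use the standard assay, with odorant present from the start. A dispersal period is the default when a comparison includes a strain that clumps after washing, as mec-4(u253) does for about 15 minutes, because the assay would otherwise begin with that strain still held up. These three strains separate as soon as the buffer is gone, so there is nothing to wait for. Touch insensitivity alone is no reason to change the timing.

1. Bring unseeded plates to 20°C, and mark the center and two opposite spots equally far from it. Equal distances keep either destination from being easier to reach.

2. Wash all three strains in the same way. This removes food that could compete with the odor and keeps handling comparable.

3. Just before loading the worms, put 1 µL of 1 M sodium azide on each spot. Azide paralyzes arrivals so that they stay to be counted. Wear gloves, as it is toxic.

4. Add 1 µL of diluted butanone to one spot and 1 µL of ethanol to the other. The second spot accounts for responses to the solvent and for chance arrivals.

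5. Prepare additional plates with ethanol on both spots. These reveal any tendency to favor one side.

6. Deposit the worms at the center, wick off the buffer and start the timer. Removing the liquid frees them to crawl, so all strains begin on equal terms.

7. Leave every plate for two and a half hours. A shared duration gives each strain the same opportunity to arrive.

8. Count paralyzed worms in one stereomicroscope field centered on each spot. Keep the magnification fixed so that the areas match.

9. Compute (odor − control) / (odor + control), and note what fraction of the population was trapped. An index resting on a handful of animals is unreliable.

Compare the three strains on these indices, and run the assay without an added waiting period.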